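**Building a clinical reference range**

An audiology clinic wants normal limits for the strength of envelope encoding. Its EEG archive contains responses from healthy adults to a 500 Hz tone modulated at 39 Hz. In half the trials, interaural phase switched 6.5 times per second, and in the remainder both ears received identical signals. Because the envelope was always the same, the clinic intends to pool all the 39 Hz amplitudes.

Pooling could set the limits too high. The switching response has a sixth harmonic at exactly 39 Hz, which may enlarge the peak even though isolated phase changes can suppress it. Build the range from the trials with identical signals, averaging complex spectra over whole switching cycles. Evidence for this explanation is indirect, so check whether switching peaks at 32.5 and 45.5 Hz resemble the difference between conditions in size. Do not subtract them, since phase matters. For future quality comparisons across conditions, modulate near 80 Hz, where the harmonics have faded.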